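Dear colleague,

Skim a growth curve of heme-starved Haemophilus influenzae and you might think the peak a safe time to collect RNA. In sensitive strains raised on little heme, the RNA can already be erratic by then, probably because reserves run low before counts fall. Earlier treatment can spoil cells for a job while leaving them alive. That brings me to your plan.

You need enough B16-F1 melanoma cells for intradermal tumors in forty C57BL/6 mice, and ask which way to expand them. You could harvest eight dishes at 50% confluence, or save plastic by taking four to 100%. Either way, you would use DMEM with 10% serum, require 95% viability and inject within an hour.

The two routes give similar numbers of living cells with different histories. Your dishes correspond to the bacterial starter, and trypan blue to the plate count. In the sister line B16F10, crowding produces dark, dendritic cells that form tumors less well, probably because they differentiate. I suspect that your four full dishes would do likewise, and you might blame the subline or your injections. Extra heme helps the bacteria, but what your cells need is room.

Take the eight dishes, and stay below 80% confluence at every passage. In B16F10, gray-to-white pellets are best, and a black one calls for a fresh thaw despite high viability. Pigmentation differs among sublines, so calibrate that rule first. Grow one stock both sparse and crowded, compare pellets, and measure tumors from each in a small pilot. If darker pellets go with poorer tumors, replace any blackened culture from then on, however well it excludes dye.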